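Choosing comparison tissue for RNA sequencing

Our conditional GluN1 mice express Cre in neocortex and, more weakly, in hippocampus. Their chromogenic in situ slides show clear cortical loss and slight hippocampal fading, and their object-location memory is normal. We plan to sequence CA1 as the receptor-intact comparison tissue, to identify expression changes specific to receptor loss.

1. Record from CA1 before sequencing it. Nonlinear staining and normal memory can conceal receptor loss in roughly half the neurons.
2. Patch cells from several mutants and floxed controls in magnesium-free solution with glycine and GABA blockers, to expose NMDA currents.
3. Score each separately, because deletion happens cell by cell. Slow events surviving 20 µM NBQX and abolished by 50 µM D-AP5 mean positive. Exclusively fast, NBQX-sensitive events mean negative.
4. Calculate the negative fraction. If it is substantial while controls score positive, choose tissue where Cre was never active.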